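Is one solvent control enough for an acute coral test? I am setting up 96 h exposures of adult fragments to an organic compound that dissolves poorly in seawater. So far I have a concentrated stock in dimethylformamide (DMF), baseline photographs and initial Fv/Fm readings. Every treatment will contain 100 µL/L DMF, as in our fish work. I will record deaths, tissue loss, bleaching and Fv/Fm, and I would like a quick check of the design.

**Best answer:** That control could pass while its corals are stressed. Within 96 h, DMF can make *Montipora digitata* expel its digestive threads, the mesenterial filaments, at less than your planned dose. Your four endpoints may show nothing even at fifteen times that dose.

Leave the DMF out if you can. Stir excess compound in seawater, in glass, for at least 48 h at test temperature. Let it settle for an hour or more, then collect the central 80% with a glass pipette, avoiding particles. This is your highest treatment, and seawater dilutions give the rest. Renew at 48 h and measure concentrations in fresh and aged water. This suits compounds soluble at milligrams per litre.

If you need DMF, aim for about 6 µL/L or less, equal across treatments. Score filament ejection and deep polyp retraction under a stereomicroscope in both seawater and solvent controls. If the solvent group shows more, lower the DMF and flag your results as potentially confounded.

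The evidence covers one clone in one laboratory and establishes no safe dose, so check your own corals this way.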